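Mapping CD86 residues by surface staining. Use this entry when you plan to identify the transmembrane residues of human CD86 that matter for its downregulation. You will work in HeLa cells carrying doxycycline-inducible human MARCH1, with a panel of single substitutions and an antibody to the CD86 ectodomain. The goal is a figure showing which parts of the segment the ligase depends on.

Resistant point mutants can overstate a requirement when a ligase also accepts a featureless transmembrane helix, as overexpressed MIR2 does with CD86. Human MARCH1 barely downregulates polyvaline CD86, so its dependence on the native segment is established and the ordinary scan is appropriate.

1. Transduce wild type and each mutant. Include CD86 with a stop at W270, which stays anchored but lacks the ubiquitin-accepting tail and so provides a resistant control.
2. Split each culture and give half 500 ng/ml doxycycline for two days, so that every variant has its own baseline.
3. Stain and record geometric mean fluorescence with ligase (P), without ligase (M) and in untransduced cells (B). Set aside variants that barely reach the surface, because they leave little signal to lose.
4. Calculate susceptibility as 1 − (log P − log B)/(log M − log B) to put the variants on one scale.
5. Plot the scores along the segment, and report well-expressed resistant mutants as marking positions that MARCH1 depends on.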